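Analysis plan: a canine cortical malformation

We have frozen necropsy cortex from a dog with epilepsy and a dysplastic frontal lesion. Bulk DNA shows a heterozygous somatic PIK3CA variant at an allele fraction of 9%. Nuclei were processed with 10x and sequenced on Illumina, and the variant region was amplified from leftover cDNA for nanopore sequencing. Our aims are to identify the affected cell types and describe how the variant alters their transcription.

Barcode matching can label implausibly many nuclei mutant, even after consensus calling. We will therefore genotype twice. Permissive calls will require a retained cell barcode. Strict calls will additionally require that each barcode and UMI pair occurs among Illumina reads assigned to PIK3CA.

Only strict calls will define carrier cell types. Permissive calls will serve solely to compare mutant and reference-only expression within those types.

Because microglial involvement in cortical dysplasia is disputed, any microglia still mutant under strict calling will prompt DNA genotyping before we consider excluding them.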